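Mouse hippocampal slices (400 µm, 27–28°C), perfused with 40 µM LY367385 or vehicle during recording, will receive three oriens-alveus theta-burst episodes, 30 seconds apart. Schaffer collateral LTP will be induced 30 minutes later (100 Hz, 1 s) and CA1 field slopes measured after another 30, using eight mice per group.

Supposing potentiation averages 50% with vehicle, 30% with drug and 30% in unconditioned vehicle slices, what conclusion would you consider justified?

Conditioning adds 20 percentage points of potentiation, and that increment is absent with the mGluR1 antagonist LY367385.

If the obvious interpretation proved wrong, the unseen step would be the tetanus, because the drug is still present and no group measures its effect on unconditioned LTP. Conditioning might then be intact while the drug directly reduced potentiation from 50% to 30%.

That would require a 40% suppression that happened to land on the unconditioned value. Although mGluR1 can contribute to CA1 LTP under some conditions, LTP after a single 100 Hz train depends chiefly on NMDA receptors, and the predominant group I receptor in pyramidal cells is mGluR5, which 40 µM LY367385 largely spares. By contrast, mGluR1a is abundant in oriens interneurons and supports their theta-burst plasticity. A small direct effect is possible, but one explaining the whole difference is the less likely reading.

The justified conclusion is that oriens-alveus conditioning enhances subsequent Schaffer collateral LTP, and that this enhancement most likely requires mGluR1. Plasticity in oriens interneurons is a plausible mechanism, although bath application does not identify the cells or the moment of action. An unconditioned group given the drug would be needed to state explicitly that ordinary LTP is spared, and it should show about 30% potentiation.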